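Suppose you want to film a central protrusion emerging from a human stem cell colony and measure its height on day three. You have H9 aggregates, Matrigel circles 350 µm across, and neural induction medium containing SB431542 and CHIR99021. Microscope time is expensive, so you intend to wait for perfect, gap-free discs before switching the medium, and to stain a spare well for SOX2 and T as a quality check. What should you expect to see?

The words "gap-free" should catch your ear. A colony that already fills its circle at induction will most likely give you a film of a dome. Your spare well will probably reassure you all the same, since crowded colonies usually have SOX2 in the middle and T around the outside.

Why a dome? Protrusion probably needs the right combination of traction at the edge and tension in the center, and crowding may upset it. Whatever the explanation, starting before confluence favors protrusion.

So put about 250,000 cells, as aggregates, into each well of a 12-well plate. Give them mTeSR1 the following morning. That afternoon, with matrix still showing, begin three days of 10 µM SB431542 and 3 µM CHIR99021, renewed daily. Circles at least half covered will serve, though you shouldn't take that figure for a threshold.

Then look from the side with the confocal. A protrusion stands up from a flat base, while a dome arches from rim to rim. Book your microscope from the day after seeding, and film the colonies that still have gaps.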